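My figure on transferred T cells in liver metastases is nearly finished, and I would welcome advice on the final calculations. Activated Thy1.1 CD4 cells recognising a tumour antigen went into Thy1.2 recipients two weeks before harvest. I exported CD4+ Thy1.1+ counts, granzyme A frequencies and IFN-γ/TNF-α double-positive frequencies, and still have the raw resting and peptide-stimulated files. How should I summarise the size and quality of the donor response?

Activated CD4 donors in tumours can include many cells without CD4, typically richer in granzymes and less often double-positive for cytokines. Your export omits them, so it risks understating abundance and cytotoxic potential and overstating polyfunctionality.

Reopen the files, gate live singlets on Thy1.1 alone, and export those totals and frequencies. Then add a breakdown by CD4, taking subset proportions from the resting samples. If a third lack CD4, for example, the true count is 1.5 times your current one. Evidence beyond melanoma lung models is thin, so use your measured fraction.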